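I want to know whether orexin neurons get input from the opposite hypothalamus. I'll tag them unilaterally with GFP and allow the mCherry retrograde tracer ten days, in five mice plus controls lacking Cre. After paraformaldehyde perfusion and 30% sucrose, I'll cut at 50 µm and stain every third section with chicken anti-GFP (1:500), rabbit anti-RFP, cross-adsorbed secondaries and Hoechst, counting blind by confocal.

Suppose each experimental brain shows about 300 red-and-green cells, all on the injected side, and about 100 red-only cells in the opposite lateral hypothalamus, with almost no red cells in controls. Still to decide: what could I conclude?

I take this to be Cre-dependent monosynaptic tracing, with GFP marking the orexin cells that can admit the tracer and pass it on. Such a cell turns red within a few days and passes tracer to its presynaptic partners, which turn red but have no GFP. By day ten some starter cells may be stressed or dead, so the count could understate the starting population, but their inputs keep the label. Perfusion then fixes both proteins in place, and sucrose and sectioning won't move them between cells.

Could the anti-GFP stain cells that contain no GFP? That would turn true inputs into apparent starters, inflating the 300 and reducing the red-only count. It couldn't create red-only cells. Also, the opposite side sits in the same antibody solution and shows no double labelling, so any such background must be small.

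The more relevant error runs the other way. An orexin neuron on the opposite side might pick up a trace of helper virus, admit the tracer directly and look red-only. Controls without Cre wouldn't fully test that, although they do exclude appreciable Cre-independent entry. But the two orexin fields are roughly 2 mm apart, and antibody staining reveals even weak GFP. If spillover or uptake by crossing axons explained 100 cells per brain, I would expect at least some to be green, and none are in five mice. For the same reason, I doubt that they are all starters that have lost their GFP.

I would conclude that orexin neurons receive input, most likely direct, from neurons in the opposite lateral hypothalamus. The counts come from every third section and tracing is incomplete, so one red-only cell per three starters isn't a true convergence ratio. The result also doesn't give the strength or sign of the input, or say whether those cells make orexin themselves, since that side was never tagged. An orexin stain on the spare sections would answer the last point.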